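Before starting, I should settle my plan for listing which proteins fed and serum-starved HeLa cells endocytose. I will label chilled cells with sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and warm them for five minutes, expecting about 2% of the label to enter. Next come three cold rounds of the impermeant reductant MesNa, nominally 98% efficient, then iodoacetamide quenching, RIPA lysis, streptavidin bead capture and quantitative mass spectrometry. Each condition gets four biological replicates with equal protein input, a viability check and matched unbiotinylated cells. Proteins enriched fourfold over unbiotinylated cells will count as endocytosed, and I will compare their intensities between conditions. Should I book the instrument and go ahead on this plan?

The deciding quantity is how much label reaches the beads from inside the cell compared with outside. Of 100 units attached, about 2 enter. Stripping the other 98 at 98% efficiency leaves 1.96 on the surface. Roughly half the recovered label would therefore never have been endocytosed, even with everything working as specified. Measured residues differ between labs, however, and some are far smaller than this.

Unbiotinylated cells cannot reveal this, because they measure only bead binding and endogenous biotinylated proteins. An abundant surface protein that never moves could easily exceed them fourfold. Four replicates would simply establish that false enrichment more precisely.

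Might the residue cancel between conditions? It would do so only if surface abundance and stripping were unchanged, whereas serum withdrawal is known to alter the surface levels of many receptors. A stationary protein that doubles at the surface would appear to double its uptake. Subtracting a universal 2% would also be unreliable, since disulfide accessibility probably varies between proteins.

Other explanations are less troubling. Labelling of cytoplasm in leaky cells is reasonably addressed by the viability check. Iodoacetamide should stop leftover MesNa from stripping internal label at lysis. Recycling will return some cargo, but five minutes limits that loss. None rivals a background as large as the signal.

The experiment remains workable because uptake is uneven. A receptor internalising 20% of its label would stand about elevenfold above its own residue, an average protein about twofold, and a stationary protein not at all. Measuring that residue protein by protein would separate them, although slow cargo may remain unresolved.

The present plan is very likely to misclassify surface proteins, so the booking should be for a revised design. Each replicate of each condition should include cells that are labelled, kept cold, and then stripped and processed identically. Proteins should count as endocytosed when the warmed signal reproducibly exceeds this matched control, using a statistical test in place of the fourfold cutoff. Fed and starved cells should then be compared on warmed minus cold intensity, reported as the amount internalised.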